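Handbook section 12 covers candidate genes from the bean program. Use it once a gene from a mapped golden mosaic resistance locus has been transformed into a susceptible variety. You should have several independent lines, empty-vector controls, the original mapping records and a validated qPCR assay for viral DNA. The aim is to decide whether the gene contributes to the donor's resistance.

1. Check the mapping records. If resistant-locus homozygotes were sicker than the donor, expect partial protection.

2. Replace the overall mapping grade with one score per symptom, from 1 (absent) to 5 (severe throughout). This matters most, because a gene can reduce virus tenfold and relieve one symptom while another persists and dominates any merged grade.

3. Score ten plants per line blind, beside same-line mocks, near days 10, 14 and 28, because differences can be temporary.

4. Test each symptom against empty-vector plants by Mann–Whitney, correcting for multiple comparisons. Demanding donor-like health would discard useful genes.

5. Quantify virus in young leaves and divide control load by line load. Milder disease at unchanged load suggests tolerance.

6. Accept resistance when independent lines reproducibly reduce load and at least one symptom. Describe the rest as incomplete protection. Evidence on which symptom responds is thin, so identify it yourself and specify it before repeating.

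7. Confirm agroinoculation positives without bacteria, since delivery might be blocked. For negatives, check isoform and protein, since transcription does not guarantee function.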